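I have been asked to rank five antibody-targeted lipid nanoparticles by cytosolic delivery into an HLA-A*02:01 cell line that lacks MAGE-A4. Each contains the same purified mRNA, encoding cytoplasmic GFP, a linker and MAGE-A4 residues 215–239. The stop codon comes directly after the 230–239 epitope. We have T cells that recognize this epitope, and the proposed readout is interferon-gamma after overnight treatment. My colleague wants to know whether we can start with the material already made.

We should use the existing material and read T cell activation as evidence of delivery in the ordinary way.

The position of the stop codon would matter if we were adding a fusion protein to the medium. A protein ending at the epitope's last residue can load surface MHC-I from outside and activate T cells without reaching the cytosol. For that experiment I would add about 13–16 native downstream residues, so that presentation required a proteasomal cut.

Our particles, though, contain mRNA. No epitope exists until a ribosome makes it, and that requires the message to reach the cytosol. Even protein released later by a dying cell would trace back to successful delivery. A tail would add no specificity, so I have no reason to reclone or to screen for loading in the cold.

Here is what I will do.

1. I will measure encapsulated RNA in each formulation and prepare matched dilution series.
2. I will seed equal numbers of cells and treat replicate wells overnight. Untreated cells and particles carrying an irrelevant mRNA will set the baseline, while separate wells pulsed with minimal peptide will show that the T cells respond.
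3. I will check viability and GFP in a parallel plate, since a formulation that harms cells could look like a poor carrier.
4. I will wash the targets, add the same number of T cells to every well, and measure interferon-gamma after a fixed coculture period.
5. I will compare the doses needed to reach a common response below the plateau, then repeat on separate days to see whether the order holds.

The result will be a relative ranking of functional mRNA delivery. I will tell my colleague that we can start as soon as the cells are ready.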